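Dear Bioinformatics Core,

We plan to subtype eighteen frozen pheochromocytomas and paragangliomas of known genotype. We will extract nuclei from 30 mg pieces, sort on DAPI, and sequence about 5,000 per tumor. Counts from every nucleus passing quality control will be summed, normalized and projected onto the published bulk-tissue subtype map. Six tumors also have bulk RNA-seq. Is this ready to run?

Dear colleagues,

The summing step assumes that whatever survives an extraction adds up to the starting material. Yet components are recovered unequally, contribute unequal amounts of signal, and vary from piece to piece. Their total can describe a mixture quite unlike the original.

Your DAPI gate admits endothelial, immune and supporting cells along with the tumor. In these tissues, stromal and immune cells can make up almost none of the nuclei or roughly three quarters. Probably because of such distorted proportions, a summed profile can drift toward reference samples rich in similar normal cells, and you would report their subtype as your tumor's.

Please build the primary profile from neoplastic nuclei only, even though the map was made from whole tissue. Identify them by markers and inferred copy-number changes, leaving out stromal, immune and adjacent normal cells, including the diploid sustentacular cells. Sum their raw counts per tumor and record the neoplastic fraction. Keep your all-nuclei version for comparison, normalizing and platform-correcting each set separately.

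Experience differs between laboratories, so use your six bulk profiles to see which version lands nearer its partner. Unless those pairs argue otherwise, report the neoplastic-only call wherever the two disagree.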